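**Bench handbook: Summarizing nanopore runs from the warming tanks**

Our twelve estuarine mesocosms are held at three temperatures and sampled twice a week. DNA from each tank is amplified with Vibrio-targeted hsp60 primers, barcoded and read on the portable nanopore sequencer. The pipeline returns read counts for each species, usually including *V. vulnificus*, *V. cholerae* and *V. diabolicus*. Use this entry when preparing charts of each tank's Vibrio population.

1. Mark *V. vulnificus* and *V. cholerae* as probably overestimated, roughly twofold at a fifth of reads. Both carry hsp60 on each chromosome, and primers may favor them, whichever sequencer follows.
2. Extract and sequence an even mixture of counted cells, because copy number alone cannot supply a correction. Calculate each species' efficiency as read share divided by cell share.
3. Divide tank read shares by these efficiencies and rescale to 100%, so that charts estimate cells.
4. Verify with uneven mixtures, because evidence is limited and our conditions could change or reverse the bias.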